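A test that is passed with a wide margin cannot show that some of the margin has gone.

Consider proteins held in membrane domains called lipid rafts, whose attachment is judged by resistance to detergent. In the cold even weakly attached protein resists, while at body temperature even firmly attached protein dissolves. A weakened attachment shows up in between, near 20°C.

Likewise, prostate cancer cells given an androgen receptor blocker assemble stress granules, clusters of RNA and protein, more slowly when the receptor is knocked down. Mild stress reveals the delay. Severe stress conceals it, probably by overriding the receptor's supporting role.

Both tests become informative when the normal system succeeds with some difficulty.

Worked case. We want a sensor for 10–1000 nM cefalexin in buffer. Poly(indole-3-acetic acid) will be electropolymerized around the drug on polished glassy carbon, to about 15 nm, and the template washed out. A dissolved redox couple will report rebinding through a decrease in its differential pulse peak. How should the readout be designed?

The test here is whether electrons can pass between probe and electrode. A probe that manages easily resembles cold detergent or severe stress: the outcome stays much the same despite a handicap, in this case bound drug. Since extraction can leave only 7 nm of porous polymer, choosing the largest baseline risks making a working film appear inert.

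The analogy cannot identify the right probe, which is a matter of this film's chemistry. Ferrocenedimethanol, hexaammineruthenium and ferricyanide are all blocked initially, but only ferricyanide remains hindered enough after extraction to report rebinding. Shorter-range electron transfer and repulsion by carboxylates are the probable reasons, though their contributions have not been separated.

Extract for 30 minutes in stirred 0.1 M NaOH, then read in 10 mM ferricyanide in pH 7.4 phosphate. Look for partial recovery of the bare current. Complete recovery suggests a damaged film, while continued total blocking calls for comparing probes afresh. Finally, incubate in sample for about 30 minutes and measure the fractional decrease against a non-imprinted control.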